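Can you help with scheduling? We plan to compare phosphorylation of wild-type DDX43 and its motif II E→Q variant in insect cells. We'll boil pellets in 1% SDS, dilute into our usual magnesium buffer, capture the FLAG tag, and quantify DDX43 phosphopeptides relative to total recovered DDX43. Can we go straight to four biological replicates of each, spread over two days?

Unequal expression is the common worry, and normalizing to recovered DDX43 handles it.

Pulling down an inactivated enzyme does raise another question, since a mutation that stabilizes complexes in one protein can weaken them in its cousin. E→Q traps Vasa's partners, but costs DDX43 some Argonaute even while RNA stays clamped. A partner hunt would therefore need time for a wild-type pilot comparing EDTA, magnesium, and magnesium plus nucleotide.

That problem requires a readout that depends on partners staying attached. Your hot SDS deliberately dismantles complexes, and you measure covalent marks on the bait itself. There is no ATPase cycle left to stall.

Go straight to the replicates with your usual buffer. Process two independent cultures of each construct per day, randomize the injection order, and include day as a blocking factor in the analysis.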